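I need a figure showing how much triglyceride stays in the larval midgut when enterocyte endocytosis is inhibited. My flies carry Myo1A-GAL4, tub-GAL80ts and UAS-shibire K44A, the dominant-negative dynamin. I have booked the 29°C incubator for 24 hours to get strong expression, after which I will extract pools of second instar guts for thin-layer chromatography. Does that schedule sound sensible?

A measurement at 24 hours could wrongly suggest that dynamin has no role in lipid export. Droplets build up over the first 3 to 6 hours and have largely gone a day after the shift. Prolonged inhibition may also cut lipid uptake, but nobody has tested that explanation.

Aim for 6 hours. Because this timing comes from images and the exact peak is unknown, first run Nile red staining at 0, 3, 6, 9, 12 and 24 hours. Take the earliest point that looks as loaded as a lipophorin knockdown gut.

For the figure, keep larvae at 18°C until nearly the stage you want, then put them on prewarmed food at 29°C. Treat driver-only controls identically, and space the transfers to match your dissection pace. Use spare guts to judge the amount of standard needed, and report triglyceride relative to polar lipid. Stain a few siblings from each harvest to verify retention. Should they look lean, try a shorter induction first.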